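A database search can miss the gene ail in Yersinia enterocolitica genomes that carry it, yet find it in a related bacterium. The stored reference is probably too different to match, so the successful control misleads.

Similarly, groundwater DNA surveys remove contaminants using published lists. Because those lists cover mainly bacteria, contaminating archaea go unflagged and pass as residents. Each screen finds only what resembles its references, and its silence is mistaken for absence.

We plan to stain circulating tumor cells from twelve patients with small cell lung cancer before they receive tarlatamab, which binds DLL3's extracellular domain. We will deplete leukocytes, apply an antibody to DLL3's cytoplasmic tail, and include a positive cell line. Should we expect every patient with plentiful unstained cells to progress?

This prediction also trusts one narrow detector to see every form.

| Detector | Recognises | Can miss |
|---|---|---|
| Database | Reference-like ail | Another species' version |
| Contaminant list | Listed bacteria | Archaea |
| Antibody | Usual DLL3 tail | Altered tail |

The stain could therefore undercount the target and conceal a responder. Low scores are unfavorable on average, but limited evidence suggests that splicing can change the tail while sparing tarlatamab's site. The cell line cannot reveal a patient's splicing.

Report "cytoplasmic epitope not detected". Before inferring that the target is missing, stain another pretreatment aliquot for the extracellular domain, ideally unpermeabilized, and sequence the transcript's tail-encoding region.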